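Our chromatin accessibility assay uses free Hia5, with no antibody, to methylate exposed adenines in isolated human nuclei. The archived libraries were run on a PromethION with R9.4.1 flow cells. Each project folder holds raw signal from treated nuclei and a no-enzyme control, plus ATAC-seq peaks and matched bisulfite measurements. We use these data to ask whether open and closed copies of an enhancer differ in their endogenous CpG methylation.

1. **Prepare reads with Guppy's standard high-accuracy model and minimap2.** The later steps need basecalls and alignments alongside the raw signal.

2. **Take CpG calls from Nanopolish or nanoHiMe.** This choice matters most. Megalodon's all-context model offers both marks at once, but nearby 6mA changes the current and badly weakens its CpG calls. Open copies carry the most 6mA, so calling errors could pass for biology. Both recommended programs use hidden Markov models that withstand the label, and modelling 6mA explicitly adds little. For Nanopolish, run `nanopolish index`, then `nanopolish call-methylation`.

3. **Keep only confident calls.** With LLR = ln[P(signal | methylated) / P(signal | unmethylated)], count values ≥ 1.5 as methylated and values ≤ −1.5 as unmethylated. Divide the methylated count by the sum of those two counts, because anything between is ambiguous. Tightly clustered CpGs share a score.

4. **Detect 6mA separately in windows of about 50 bp.** Narrower windows cost accuracy. We prefer nanoHiMe, although it cannot locate single adenines. Window averages of Megalodon's adenine probabilities are also acceptable.

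5. **Tune the 6mA cutoff against the control.** Sweep around a stringent nanoHiMe LLR of 32, comparing the fraction of positive windows within peaks in treated and no-enzyme samples. Weigh that ratio against lost sensitivity. The no-enzyme sample replaces the IgG control used in antibody experiments.

6. **Link the tables by read identifier and position.** This pairs accessibility with methylation on each enhancer copy.

7. **Validate against bisulfite data inside and outside peaks.** Pooling them can conceal local errors. Record correlations and mean signed differences, and expect weaker correlations at 10× coverage than at 30×.

8. **Test substitutes before adopting them.** The evidence is narrow, comes from nanoHiMe's developers and leaves out R10, Dorado, Remora and CpG-specific neural models. Sequence amplified DNA given no enzyme, M.SssI, Hia5 or both, then see whether 6mA reduces CpG accuracy.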